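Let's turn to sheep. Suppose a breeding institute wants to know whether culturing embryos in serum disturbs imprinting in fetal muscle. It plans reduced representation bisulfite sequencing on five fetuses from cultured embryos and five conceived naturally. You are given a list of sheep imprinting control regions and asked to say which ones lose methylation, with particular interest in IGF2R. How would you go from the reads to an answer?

Think about where each number comes from. At an imprinting control region, one parent's copy is methylated and the other's is not, so bulk DNA reads about 50%. Lose the imprint and the value heads towards zero. The sequencing shows you this only on selected restriction fragments, and those fragments need not line up with the intervals on your list.

The tempting move is to keep just the CpGs inside the intervals. Yet in mouse embryonic stem cells lacking maternal DNMT3L, doing that with WAMIDEX coordinates misses about half to nearly all of the hypomethylated CpGs at some loci. They sit in the gaps and flanks, probably because the catalogue splits or cuts short a continuous region. For sheep muscle and your list, the question is open, so you presume neither good boundaries nor bad ones. You can find out from the reads you will already have.

First, compare the groups at individual CpGs across the whole genome, with each fetus as a replicate. Reasonable starting requirements are 20 or more reads in every animal, a difference of at least 25 percentage points and a q value no greater than 0.01.

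Second, and this matters most, lay the results over your list without deleting anything. Count the covered CpGs inside each interval, between neighbouring intervals and off each end. Plot both groups along the chromosome.

Third, read the neighbours. Adjoining hits that are about half methylated in natural conceptions and barely methylated after culture carry the pattern you want, so merge or extend the intervals to include them. Neighbours that are, say, heavily methylated in both groups leave the boundary where it is. A locus with nothing covered is unassessable.

For IGF2R, then, draw that plot first, take in any adjoining CpGs that fall from half to very low methylation, and send the institute the resulting score with the original and final coordinates.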